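Can a chemical be declared harmless after a test in one medium? Biotechnologists float the solvent dodecane on cyanobacterial cultures to catch volatile products. Cells fed nitrate scarcely notice, but dilute cultures fed urea can be held back. The reason is unknown, yet the pattern is general: whether a substance affects growth can depend on what accompanies it.

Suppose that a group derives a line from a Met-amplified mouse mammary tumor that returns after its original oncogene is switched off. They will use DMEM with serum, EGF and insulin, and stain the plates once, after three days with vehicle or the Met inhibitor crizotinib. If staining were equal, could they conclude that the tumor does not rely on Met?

That would be a sweeping negative drawn from one recipe, which may lack whatever makes the drug matter. Their medium could be as uninformative as nitrate, although here there is an identifiable suspect: Met's ligand, HGF, which surrounding tissue can supply. Equal staining might mean that neither plate grew, and a useful target would be dismissed.

Cells with amplified Met can remain dependent on HGF, even in medium containing serum, EGF and insulin. Not every laboratory finds this, so the group should check. They should add 250 ng/mL HGF from first plating, then compare vehicle with 500 nM crizotinib both with and without it. Starting and final counts must show that the matched control grew before anyone claims resistance.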